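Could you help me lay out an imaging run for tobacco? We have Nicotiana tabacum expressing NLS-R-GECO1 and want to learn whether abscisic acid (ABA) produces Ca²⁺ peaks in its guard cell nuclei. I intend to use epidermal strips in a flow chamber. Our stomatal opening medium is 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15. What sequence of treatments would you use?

The customary approach is to keep the opening medium flowing during the baseline, on the assumption that 20 µM calcium is negligible. In perfused Arabidopsis peels, however, guard cell nuclei show Ca²⁺ fluctuations in that medium without any ABA, and these depend on the added CaCl₂. They disturb the reference fluorescence and make later peaks hard to assign to the hormone. Dropping the CaCl₂ largely prevents them, while fluctuations still follow ABA. Tobacco lies outside what is established, so regard your medium as a possible source of background and proceed as follows.

1. Open the stomata in your complete medium under constant light, starting with 3 h. Make a second batch that lacks only CaCl₂, and add no chelator.

2. Image matched strips for 45 min without hormone, perfusing some with each batch. Then apply 100 mM CaCl₂ to make sure that flat traces come from a responsive sensor.

3. Choose the recording medium. Two quiet groups would let you keep the complete recipe, and two fluctuating groups would send you looking for another source. If tobacco behaves like Arabidopsis, only the strips without added calcium will be largely quiet.

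4. Open fresh strips in complete medium, mount them and perfuse with the recording medium. Capture a frame every 10 s through 5 min of baseline, 45 min of 20 µM ABA in that medium, and 5 min of 100 mM CaCl₂.

5. Give parallel strips a vehicle-only switch to reveal any effect of the solution change.

6. Express each nucleus as (F − F₀)/F₀, with F₀ as its mean baseline fluorescence.

Plan on the medium without CaCl₂ being the quieter one. When the matched strips bear that out, use it for the baseline, ABA and vehicle reservoirs, and reserve the complete medium for opening.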